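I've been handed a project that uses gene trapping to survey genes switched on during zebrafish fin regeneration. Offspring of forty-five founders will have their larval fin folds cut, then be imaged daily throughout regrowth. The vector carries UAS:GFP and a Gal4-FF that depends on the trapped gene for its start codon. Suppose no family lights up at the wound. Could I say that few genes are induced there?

People will ask whether I missed the right day, but daily imaging spans the whole regrowth.

The harder problem is inferring rarity from an instrument of unknown sensitivity. If its amplifier is weak and only sparingly supplied, silence may describe the instrument more than the tissue.

My amplifier is Gal4-FF, made at each trapped gene's own level with part of that protein attached. Traps like this can yield no lines in any tissue, probably because the fusions activate too little reporter. I'd be reporting a quiet wound when I might have sampled no genes visibly at all.

I should build the survey on Gal4-VP16. The evidence is from one backbone, but its bright fusion lines show no overt harm, so toxicity is a poor reason to risk an empty screen. Before raising founders I'll inject both versions, using 25 pg of plasmid with and without 25 pg of transposase mRNA, and compare them at three days under identical settings. If Gal4-FF looks dimmer, I'll raise only the brightest 20–30% from Gal4-VP16, expecting about seven lines overall, still too few to call induced genes rare.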